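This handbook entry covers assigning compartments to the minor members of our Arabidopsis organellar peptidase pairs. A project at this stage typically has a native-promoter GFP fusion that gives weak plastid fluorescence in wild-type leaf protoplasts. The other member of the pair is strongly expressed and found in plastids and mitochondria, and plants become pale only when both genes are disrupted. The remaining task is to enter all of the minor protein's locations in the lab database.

Image the native-promoter fusion in the abundant paralog's knockout alongside wild type, and use a strong-promoter fusion as a second test. Wild-type images alone can give an incomplete list, because one pool of the minor protein may remain undetectable while the paralog is present, even with increased laser power.

1. Choose a verified, healthy single knockout. The poor condition of a double mutant makes its images difficult to interpret.
2. Transfect knockout and wild-type protoplasts together with the native-promoter construct. Never omit this step, since it tests for a missing compartment without a promoter swap.
3. Transfect additional wild-type cells with a UBIQUITIN10 version. This asks whether the amount of protein limits detection.
4. Include the tagged paralog to show that mitochondrial labeling is detectable. Set thresholds with cells of each genotype carrying only mitochondrial dye, because backgrounds may differ.
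5. Collect images at about 24 hours, exposing for the faint compartment. Hold settings constant across genotypes so that they can be compared.
6. Score single optical sections, because projections can produce false overlap. Log the fraction of positive cells for each preparation to show consistency.
7. Treat mitochondrial signal in both tests as support for targeting. Mark signal seen only with UBIQUITIN10 as provisional, since overexpression can cause mistargeting.
8. Measure the minor gene's transcript in both genotypes, because compensatory induction could explain a new signal.
9. Seek wild-type organelle proteomics or compartment-specific complementation for independent support. Do not exclude a location using stable native-promoter lines, which may show no fluorescence at all.
10. Enter each location with its conditions, since detection in a mutant does not measure the wild-type pool.

This procedure rests on little evidence, all qualitative. Check a positive result by restoring the paralog, and do not attribute it to import competition, which is unproven.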